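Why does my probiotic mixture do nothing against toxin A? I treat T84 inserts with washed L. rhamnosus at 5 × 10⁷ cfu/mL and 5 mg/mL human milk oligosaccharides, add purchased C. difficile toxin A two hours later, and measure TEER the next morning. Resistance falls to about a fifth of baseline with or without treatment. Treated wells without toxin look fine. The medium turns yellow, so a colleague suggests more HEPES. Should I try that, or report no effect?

Reporting no effect could mean discarding a working combination because you added several hundred times too many bacteria. Joint protection can peak near 10⁵ cfu/mL and vanish above 10⁷. Your healthy toxin-free wells don't exclude this, as the harm from excess bacteria may appear only under challenge.

Run tenfold dilutions from 10⁸ down to 10³, with and without oligosaccharides, keeping your timing. Include toxin alone, oligosaccharides plus toxin, and a reference of 20% MRS broth plus toxin. Oligosaccharides alone should give under 10% protection.

With R as final TEER over baseline, percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin). Take the inoculum where the mixture most exceeds the sum of its components. Don't choose from the bacteria-only curve, whose weak peak can sit a hundredfold higher.

Hold off on the HEPES. Protective cultures can reach pH 5, and neutralizing them may weaken protection. Check acidity separately with a pH-matched lactic acid control.

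The 10⁵ figure rests on little replication in one strain and cell line, so confirm your peak in a fresh experiment.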